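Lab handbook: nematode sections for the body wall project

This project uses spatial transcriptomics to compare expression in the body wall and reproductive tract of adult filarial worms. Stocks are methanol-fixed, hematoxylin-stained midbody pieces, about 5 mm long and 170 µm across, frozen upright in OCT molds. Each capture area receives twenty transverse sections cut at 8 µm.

Slight tilt spoils lengthwise series of thin worms, which benefit from re-embedding on a precut OCT bed. These sections are transverse, so a degree or two barely changes the profile. Use the existing block.

1. Mount it and let it equilibrate, because a stable temperature gives even cuts.
2. Align its face with the blade as usual, since this orients cross sections adequately.
3. Trim until the stained circle appears, so that collection starts in tissue.
4. Collect twenty sections with their OCT edges apart, because overlap can hinder attachment.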